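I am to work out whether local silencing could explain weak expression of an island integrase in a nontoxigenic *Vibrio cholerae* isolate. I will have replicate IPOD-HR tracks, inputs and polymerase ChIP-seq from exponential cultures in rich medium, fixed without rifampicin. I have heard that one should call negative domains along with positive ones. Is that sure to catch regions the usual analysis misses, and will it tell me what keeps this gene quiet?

Does calling both signs recover regions that positive calls miss? Yes. That is established for a strain of *V. cholerae* under these conditions, where some extended quiet regions are depleted relative to input before any polymerase subtraction. They are AT-rich as a class, and many overlap H-NS sites. I still have to see whether my isolate and locus behave that way, but a missing positive domain cannot rule out silencing.

Will it name the cause? No. Bound H-NS probably accounts for many such regions, yet nobody has shown that its complexes leave the interphase. Quiet, AT-rich DNA might just be recovered badly.

First, I will call extended domains in both directions across the genome, store them separately and see where the integrase and its promoter fall.

Second comes the check that decides whether I believe a trough. Starting with known silenced islands and moving on to mine, I will plot each replicate's unsubtracted signal with input coverage and polymerase occupancy. I need repeatable depletion, ample input and little polymerase. All three together give me a candidate, though no proof of bound protein. With any one missing, I cannot use the trough to argue for binding.

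Third, I will test each class's AT content against DNA belonging to neither, using 1,000 random placements that keep domain number and lengths and stay off the other class.

Fourth, where I can get them, I will overlay H-NS ChIP-seq and polymerase data from an *hns* deletion on both classes, holding wild-type boundaries fixed. Deletion raises polymerase in some domains of each sign and leaves the typical one unchanged, so I must inspect this locus itself.

I will pursue silencing if the gene lies in a quiet positive domain or a negative one that passes my checks. I will propose H-NS as the cause if it binds there and its loss raises polymerase occupancy.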